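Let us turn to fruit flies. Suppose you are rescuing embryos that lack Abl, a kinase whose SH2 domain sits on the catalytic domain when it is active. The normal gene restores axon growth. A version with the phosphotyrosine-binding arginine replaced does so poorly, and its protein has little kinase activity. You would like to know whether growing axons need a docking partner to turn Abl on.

Your first instinct is probably to run a thermal melt and, if it looks normal, blame lost docking. But an SH2 domain can stay folded while the missing arginine unsettles the face that activates the kinase, even with no partner around. A melt cannot exclude that.

So make both SH2 domains with nitrogen-15, leave out the peptide, and collect ¹H-¹⁵N HSQC spectra under identical conditions. For every assigned amide, multiply the nitrogen change by 0.14, square it, add the squared proton change, and take the root. Mark whatever disappears or stands about two standard deviations above the quiet majority.

Now comes the step that matters most. Colour those residues on a model of the active kinase, because the inhibited form uses another surface. Is the colour all in the pocket? Then your docking interpretation gains support. Does it reach the kinase contact? Then damage there could explain none, some or all of the defect, and you should screen other substitutions.

Remember that moved peaks may merely reflect altered charge. Direct evidence for this coupling is narrow, which is why you look in your own protein.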